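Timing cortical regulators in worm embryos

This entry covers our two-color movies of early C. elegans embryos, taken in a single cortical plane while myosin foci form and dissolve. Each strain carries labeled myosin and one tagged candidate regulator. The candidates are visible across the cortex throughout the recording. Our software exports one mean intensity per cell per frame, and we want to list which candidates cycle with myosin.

The candidates are already at the cortex between pulses, so they could gather into foci without changing the exported mean. Myosin phosphatase redistributes this way in fly follicle cells. Worm proteins may differ, so test both scales.

1. Register the cell and locate a focus from myosin averaged over its lifetime. Ignoring the candidate's channel prevents biased placement.
2. Fit a small square within the focus's half-maximum contour, because broad masks let surrounding losses offset the gain.
3. Hold the square still, or move it with a traveling focus. Never reselect the brightest pixels each frame, which can create correlations.
4. Extract both channels locally and cell-wide, correct bleaching, and normalize to each mean so that amplitudes are comparable.
5. Compare the scales before rejecting any candidate. Local cycling with a steady total suggests redistribution, while cycling in both suggests net recruitment. Look for dimming nearby, since unsynchronized foci also flatten totals.
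6. Cross-correlate the local traces to obtain the delay. Use the smallest square that gives a stable value, as no standard size exists.
7. Repeat with an inert fluorophore, because contraction or focus shifts can mimic accumulation.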